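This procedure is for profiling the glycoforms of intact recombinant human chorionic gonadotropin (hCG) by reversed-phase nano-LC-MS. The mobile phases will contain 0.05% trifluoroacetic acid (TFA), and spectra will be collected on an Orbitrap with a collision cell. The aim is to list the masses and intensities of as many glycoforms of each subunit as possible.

The usual answers to signal-splitting TFA adducts fall short: halving or blending TFA leaves them, and in-source collision-induced dissociation (CID) can fail, though that is known from just one setup.

1. Try minimum-energy All Ion Fragmentation (AIF). On an Exactive Plus, 10 eV cuts abundant alpha glycoforms' adduct-to-parent ratios about tenfold.
2. Compare AIF and in-source CID against no dissociation, because instruments may differ.
3. Keep the best mode showing no sialic acid loss, since preserved proportions aren't established.
4. If adducts still interfere and you can spare resolution, use AIF with 0.05% difluoroacetic acid replacing TFA, which nearly eliminates them.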